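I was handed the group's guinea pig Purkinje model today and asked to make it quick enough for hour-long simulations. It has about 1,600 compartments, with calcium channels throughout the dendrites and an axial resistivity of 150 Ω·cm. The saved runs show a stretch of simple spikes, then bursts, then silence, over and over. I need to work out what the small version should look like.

I should reserve one compartment for a long, slender, active link between the soma and the collapsed tree. Otherwise, merging will pull the calcium spike generator toward the soma. My instinct says that would suppress bursts, as it can in pyramidal models. These dendrites are intrinsically excitable, though, and close coupling probably overwhelms their potassium restraint, so tonic firing is what I stand to lose. Piling on dendritic load won't put the distance back.

I'll leave the soma alone and put three cylinders beyond the link, with radii √(Σrᵢ²) and lengths Σ(lᵢrᵢ)/Σrᵢ. For each geometry, I'll multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by the full-to-reduced dendritic area ratio.

The real work is choosing the length. I can start at 400 µm with a 3 µm diameter, but I must tune at 150 Ω·cm against the entire cycle. If it bursts straight away, I'll go longer. If it never bursts, I'll look both ways. There is little validation behind this design, so I'll check dendritic traces as well as somatic ones.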